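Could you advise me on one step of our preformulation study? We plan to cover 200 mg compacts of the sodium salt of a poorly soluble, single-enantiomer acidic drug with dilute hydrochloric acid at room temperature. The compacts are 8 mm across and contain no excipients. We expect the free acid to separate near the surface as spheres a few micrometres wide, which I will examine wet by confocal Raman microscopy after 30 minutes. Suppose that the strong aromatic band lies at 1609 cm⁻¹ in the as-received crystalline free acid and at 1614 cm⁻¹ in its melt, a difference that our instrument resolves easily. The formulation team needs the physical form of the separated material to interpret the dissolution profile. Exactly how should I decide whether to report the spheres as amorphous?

My first thought is to call the spheres amorphous if their band lies at 1614 cm⁻¹, but that band reports the ring's local surroundings, whereas amorphous means lacking long-range order. What else could put it there?

The salt dissolves, meets acid and separates as free acid in water. It could form a hydrate or another polymorph, and neither must match the as-received crystal. Roundness doesn't exclude these, since crystals can grow as spherulites or inside former droplets. Underlying salt or dissolved drug could also contribute, although focusing within a sphere clear of the compact should make that small. I therefore need the whole spectrum and a direct test of order.

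Next I ask what a true match to the melt would mean. The melt is a liquid, and a poorly soluble acid generated quickly can separate as an oil. Absorbed water would probably lower its glass transition, possibly below room temperature. Droplets and glassy particles can give nearly identical spectra, and both look dark between crossed polarisers. Your team might read "amorphous" as a solid, yet droplets could merge, coat the compact and crystallise quite differently. Drying them for calorimetry would change the very state in question.

So I would examine several spheres, still wet at 30 minutes, and call them noncrystalline free acid only if their fingerprint broadly matches the melt rather than the salt, with no birefringence and no sharp lattice bands where accessible. I would then nudge them with a fine probe. If they flow, or merge and round up, report a noncrystalline liquid phase. If they stay rigid or fracture, report an amorphous solid. If the test is unclear, write "noncrystalline, liquid or glass undetermined".

My one precaution is to use low laser power, inspecting before and after exposure, because heating could melt or soften a sphere. I am fairly confident they will be noncrystalline, and I lean less firmly towards liquid droplets.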